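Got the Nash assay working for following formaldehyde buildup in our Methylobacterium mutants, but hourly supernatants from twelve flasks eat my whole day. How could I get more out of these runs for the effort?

I'd cut to five or six well-placed time points and read them all together in a 96-well plate. Use your existing curves to choose a baseline, two points on the rise, one near the peak and one or two afterward.

- If your question allows it, grow on succinate and add methanol at a matched OD, around 0.2. This synchronizes the cultures and often brings the buildup into a few hours.
- Collect 300 µL into a plate, spin cold, and transfer supernatants with a multichannel. Remove cells promptly, since they keep making or consuming formaldehyde.
- Seal and freeze the supernatants for one batch assay, including a spiked medium sample to check storage losses.
- Mix 100 µL each of sample and Nash reagent in a sealed PCR plate, heat at 60 °C for 10 minutes, cool, transfer and read at 412 nm. Include standards in your medium on every plate.
- Record OD at each sampling, so you can distinguish greater release per cell from differences in growth. Keep leftover supernatant for methanol or formate measurements.
- Check internal formaldehyde and viability on the rise and peak, since both can stay normal despite high supernatant readings. Bead-beat well-drained pellets from 5 mL, assay cleared lysate with Purpald and normalize to total cell volume. Levels above wild type with falling colony counts suggest toxic buildup.

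If you mainly need to rank mutants by release, one sample near the peak plus an endpoint may do, with full curves and pellets reserved for the interesting strains. Spend the saved effort on independent cultures on different days, with wild type in every run.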